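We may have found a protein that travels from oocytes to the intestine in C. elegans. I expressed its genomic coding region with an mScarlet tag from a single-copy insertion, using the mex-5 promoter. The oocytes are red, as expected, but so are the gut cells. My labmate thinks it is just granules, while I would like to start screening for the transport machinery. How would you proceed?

Hold the screen, because the gut may make this protein itself. Despite a germline promoter, native introns could drive intestinal transcription, perhaps through GATA-factor sites, though that explanation needs testing.

Address your labmate's idea by subtracting the mean gut intensity of age-matched untagged worms imaged identically. If a red-specific excess exceeds their variation and recurs in another insertion, look for transgene RNA in gut cells by in situ hybridization. Finding it points to local expression. Then substitute synthetic introns at the same locus, and pursue transport only if gut protein remains without detectable gut RNA.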